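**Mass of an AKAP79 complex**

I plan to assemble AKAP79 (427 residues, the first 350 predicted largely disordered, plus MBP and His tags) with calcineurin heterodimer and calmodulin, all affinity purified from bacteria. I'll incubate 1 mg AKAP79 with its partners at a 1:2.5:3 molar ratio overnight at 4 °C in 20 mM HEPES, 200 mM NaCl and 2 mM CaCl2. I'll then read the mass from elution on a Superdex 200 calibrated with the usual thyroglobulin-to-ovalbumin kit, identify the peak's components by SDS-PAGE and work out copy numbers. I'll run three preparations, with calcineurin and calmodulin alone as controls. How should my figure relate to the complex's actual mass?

A Superdex 200 separates by hydrodynamic radius. Elution converts to mass only if your complex is about as compact as the globular standards, and with roughly 350 of AKAP79's 427 residues predicted to be disordered, that is unlikely.

The error could be large enough to change your copy numbers. As a rough estimate, a disordered 350-residue chain weighs 38 kDa but has a Stokes radius of 5 to 6 nm, like a globular protein of 200 to 400 kDa. Folded MBP, calcineurin and calmodulin will reduce the proportional discrepancy. However, the partners bind short motifs, so most of the chain should remain extended.

A 1:1:1 complex would weigh roughly 185 kDa, allowing 90 for tagged AKAP79, 78 for calcineurin and 17 for calmodulin. It could easily elute at an apparent 400 kDa or more, which you might read as two copies of everything.

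Your checks would not expose this. Three preparations will reproduce the same bias, and the calcineurin and calmodulin controls help establish binding but say nothing about the scaffold's shape. SDS-PAGE gives components and approximate ratios, but cannot distinguish 1:1:1 from 2:2:2.

Keep the column for isolating the complex, but measure its mass with in-line multi-angle light scattering and a refractive index detector, in the same calcium-containing buffer. Run tagged AKAP79 alone too, and try several loading concentrations to check for self-association or dissociation. Sedimentation equilibrium is another shape-independent option.

Your calibrated figure will probably overestimate the actual mass substantially, quite possibly twofold or more, and cannot be used to assign copy numbers.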